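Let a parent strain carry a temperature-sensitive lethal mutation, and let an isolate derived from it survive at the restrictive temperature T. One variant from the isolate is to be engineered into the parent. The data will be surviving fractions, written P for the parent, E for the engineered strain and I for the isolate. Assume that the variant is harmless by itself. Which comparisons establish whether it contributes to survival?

Survival depends on allele, background and temperature. Thus E(T) − P(T) measures the variant's effect in just one background at one temperature, and can be near zero for a real suppressor.

Changing temperature gives a second comparison, E − P with both strains slightly cooler. Half a degree can uncover rescue in C. elegans, though the evidence is one allele, so test your own case.

Changing background gives a third, I(T) − R(T), where R is survival of the isolate with the variant reverted.

Keep the variant if any difference is clearly positive. Otherwise, reject it.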